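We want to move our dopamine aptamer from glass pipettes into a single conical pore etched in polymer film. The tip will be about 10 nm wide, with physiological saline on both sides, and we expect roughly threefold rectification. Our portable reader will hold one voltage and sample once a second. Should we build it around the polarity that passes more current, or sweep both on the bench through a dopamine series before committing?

Your first option chooses a setting by the size of its baseline, although what you need is sensitivity. The two can part company whenever a stimulus alters two properties at once, because their contributions may have matching signs at one setting and opposite signs at another.

In glass pipettes, dopamine draws the aptamers into a thinner layer with denser charge. That increases the high current and decreases the low one. Compaction probably also hinders ion movement, decreasing both, so the high branch barely responds. I would suspect the same in your film, in which case the reader would understate the response and make the transfer look unsuccessful. Different wall charge and geometry could shift the balance, though, so this needs checking.

Do the bench sweeps. Identify the branches by current magnitude, since the voltage sign depends on your wiring. At each concentration, compare fractional changes at +0.5 and −0.5 V, and repeat with a scrambled-sequence pore, which should not respond. If the pipette behaviour carries over, the two effects will add on the low-current branch, giving a clear decrease while the high branch shows little trend. In that case, fix the reader at the low-current polarity.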